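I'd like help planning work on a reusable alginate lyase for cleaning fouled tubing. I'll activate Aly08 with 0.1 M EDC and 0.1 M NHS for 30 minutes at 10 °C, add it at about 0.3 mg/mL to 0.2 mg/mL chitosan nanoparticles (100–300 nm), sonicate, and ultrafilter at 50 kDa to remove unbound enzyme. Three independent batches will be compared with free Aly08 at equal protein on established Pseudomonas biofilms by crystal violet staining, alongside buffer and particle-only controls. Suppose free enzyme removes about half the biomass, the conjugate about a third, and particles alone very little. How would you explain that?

Let's start with what happens to the enzyme. At 0.3 mg/mL it is roughly 10 µM, so EDC is in something like ten-thousandfold excess. Activated carboxyls can react with lysines on the same or another enzyme molecule before any chitosan arrives. That can damage the active site and create oligomers. Attachment then adds an access problem, because 100–300 nm cationic particles tend to stick at the surface of an anionic matrix. A modest loss of activity or access would explain a drop from half to a third, and both are likely.

But we should also ask whether the protein we dose is attached. We offer about 1.5 mg of enzyme per mg of chitosan, whereas a monolayer on smooth particles this size holds roughly 0.1 mg per mg. Porous particles could hold several times more, but substantial unbound protein is still plausible. A 50 kDa membrane can partly retain even a somewhat smaller monomer, and it will retain crosslinked oligomers well. Those would be counted as conjugate in all three batches, and the particle-only control would not reveal them. Since soluble enzyme penetrates better, even a minority could supply much of the removal.

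So we would read the result as a preparation with less cleaning activity per milligram, probably through coupling damage and restricted access. We cannot yet credit the remaining third to immobilised, reusable enzyme. To settle that, we should pellet and wash the particles, including a salt wash, and test pellet and supernatant separately for protein, biofilm removal and alginate cleavage at 235 nm after clarification. We should also take enzyme without particles through the same activation, sonication and filtration, which shows both processing damage and membrane retention. If activity stays with the washed pellet over repeated cycles, we have a reusable catalyst. Otherwise, we should lower the enzyme loading and activate the coupling more gently.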